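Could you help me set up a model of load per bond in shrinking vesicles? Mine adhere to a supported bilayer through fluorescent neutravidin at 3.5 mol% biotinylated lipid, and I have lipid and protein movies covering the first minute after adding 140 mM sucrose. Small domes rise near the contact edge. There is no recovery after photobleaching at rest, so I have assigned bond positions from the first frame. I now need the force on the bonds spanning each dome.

Revise the bond map first, because those domes probably contain almost no bonds. Photobleaching tests thermal motion, whereas stretching drives bonds much harder and pushes them aside intact. Crowding keeps blisters small and peripheral, but they still empty. Fixed positions would therefore assign your largest forces to bonds that have left.

Overlay the channels, exclude dark holes beneath domes, and remap bonds in each frame. Evidence for conservation is limited, so check that total background-subtracted linker intensity stays constant after bleaching correction. If it does, distribute the original bond count over the remaining adhered area before calculating loads.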